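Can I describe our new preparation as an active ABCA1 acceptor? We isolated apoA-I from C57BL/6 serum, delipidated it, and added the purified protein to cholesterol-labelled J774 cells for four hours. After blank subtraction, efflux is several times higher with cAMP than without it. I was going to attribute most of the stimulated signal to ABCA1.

Yes, that reading is sound. ABCA1 tends to be a minor contributor when the acceptor is apoB-depleted mouse serum, whose mature HDL draws cholesterol out by other routes. Purifying and delipidating the protein removed those particles, and lipid-free apoA-I is the classic ABCA1 acceptor, including when it comes from mice. A severalfold response to cAMP is just what an active preparation should give. Subtract the unstimulated efflux from the stimulated efflux as usual, and report that difference as your ABCA1 estimate beside the two values.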